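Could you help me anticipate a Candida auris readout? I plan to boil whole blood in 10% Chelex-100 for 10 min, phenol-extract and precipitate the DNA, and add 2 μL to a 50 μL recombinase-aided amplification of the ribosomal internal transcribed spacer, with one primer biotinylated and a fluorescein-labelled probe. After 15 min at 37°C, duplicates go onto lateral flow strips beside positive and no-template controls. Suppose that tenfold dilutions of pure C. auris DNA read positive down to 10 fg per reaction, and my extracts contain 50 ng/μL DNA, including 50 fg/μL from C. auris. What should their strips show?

Both duplicates should read positive, with a test line and a control line. The positive control should also show both lines, and the no-template control only the control line.

Each reaction receives 2 μL at 50 fg/μL, or 100 fg of C. auris DNA, which is ten times your lowest positive dilution. One genome weighs roughly 13 fg, so you are adding about seven or eight genomes' worth, each with multiple copies of the ribosomal repeat. It is very unlikely that either duplicate would miss the target by chance.

Your limit was measured with pure DNA, so it is worth asking whether the millionfold excess of human DNA changes it. Background DNA can inhibit these reactions by tying up recombinase and primers, but that depends mainly on the total amount present, and tends to become serious as it approaches roughly microgram levels. You are adding 100 ng in 50 μL, a modest load that is unlikely to erase a tenfold margin. Phenol extraction and precipitation should also remove most of the haem and protein, and the extract makes up only 4% of the reaction.

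Amplification should therefore yield enough product carrying both biotin and fluorescein within 15 minutes to give a visible test line, though it may be fainter than that of a concentrated positive control.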